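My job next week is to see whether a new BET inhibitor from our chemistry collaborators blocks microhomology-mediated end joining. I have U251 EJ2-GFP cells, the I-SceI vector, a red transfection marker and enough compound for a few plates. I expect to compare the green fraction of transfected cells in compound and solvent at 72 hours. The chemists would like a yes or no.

What would let me tell them no? An unchanged green fraction is not enough, because it assumes the compound contributes no green cells of its own. Birabresib does contribute them in this line, without any I-SceI. That isn't established for other BET inhibitors, so I need to find out for this one.

The red marker won't protect me. It corrects for transfection, but any fluorescence caused by the compound would survive that correction and could make up for lost repair. A solvent-only well can't warn me either, since it never sees the compound.

So I'll reserve material for wells lacking I-SceI, dosed identically for all 72 hours, next to matching solvent wells. Those are the files I'll open first. If the two agree, my original comparison stands.

If the compound adds a lot relative to the normal nuclease response, I can't answer from this reporter. I'll then use pre-cut, non-replicating plasmids, with 2 hours of pretreatment and a reading 24 hours after transfection, normalized to the marker and to parallel wild-type fluorescent protein plasmids under each treatment. The extra wells go on my plate map today.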